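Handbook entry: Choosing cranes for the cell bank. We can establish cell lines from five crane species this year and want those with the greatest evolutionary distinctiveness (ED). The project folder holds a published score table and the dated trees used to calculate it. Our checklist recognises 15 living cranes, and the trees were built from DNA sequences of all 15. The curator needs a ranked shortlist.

The usual approach is to sort the published scores and take the highest. Its flaw appears when a table includes imputed values for species absent from the phylogeny. Genus or family means tend to overshoot, while dividing up relatives' ED tends to undershoot, so the filling rule can decide who qualifies. Here all 15 cranes were placed using their own sequences. Nothing was imputed, and ordinary sorting is right.

1. Match the table's names to the checklist. This prevents a synonym or an older genus name from dropping a bird out of the spreadsheet.

2. Record the source and the definition of the score, so that others can reproduce the list. Fair-proportion ED is Σ(L/n) along the path from root to tip, where L is a branch's length and n counts the species descended from it.

3. Sort the published scores from highest to lowest, using medians across trees where supplied. They share the same basis and can be compared directly. There are no missing species to place, so no new trees are needed.

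4. Apply any restrictions on region or sample availability afterwards. Pruning unavailable cranes and rescoring the remainder would credit them with history that they share with living relatives.

5. Take the top five, and mention any near tie at the boundary. Branch dates are estimates even when sampling is complete, so a tiny difference should carry little weight.

6. Send the shortlist to the curator with the checklist version. Taxonomy matters because splitting a species lowers the ED of the resulting species.

Before reusing this entry for another group, compare its table with the tips of its tree. Reports on imputation bias disagree, so if that table contains filled-in values, check them against scores recalculated on complete dated trees. The crane list can go ahead as it stands.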